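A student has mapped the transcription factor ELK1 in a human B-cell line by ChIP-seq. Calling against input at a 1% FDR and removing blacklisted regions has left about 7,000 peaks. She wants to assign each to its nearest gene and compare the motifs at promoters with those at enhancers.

Called peaks are the sum of real binding and pull-down artifacts, and significance against input cannot separate them. For a factor requiring open chromatin, real sites are accessible, whereas artifacts need not be. It follows that inaccessible peaks, sometimes a quarter or more, largely fail validation. Being mostly distal, they would inflate her enhancer set.

She should therefore keep only peaks whose strongest 250 bp overlaps a DNase-sensitive region. A primary B-cell map will do. Some real sites will be lost and the evidence is limited, so she should check kept and discarded peaks by ChIP-qPCR.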